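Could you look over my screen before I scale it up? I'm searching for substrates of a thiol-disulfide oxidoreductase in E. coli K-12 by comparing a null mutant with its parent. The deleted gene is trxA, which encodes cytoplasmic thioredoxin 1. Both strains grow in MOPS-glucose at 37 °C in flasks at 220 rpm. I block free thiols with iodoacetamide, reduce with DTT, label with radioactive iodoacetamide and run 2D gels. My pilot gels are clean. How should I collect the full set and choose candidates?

Keep your shaken flasks. Aeration causes trouble when the missing enzyme makes disulfides, as DsbA does in the periplasm. Background oxidation can then stand in for the enzyme, and you would grow both strains in filled, sealed tubes beside an aerobic pair to expose the defect.

Your deletion removes a cytoplasmic reductase. You are looking for proteins that become oxidized during aerobic growth and stay that way when thioredoxin is absent. Oxygen supplies your signal, and restricting it could erase the difference you want.

1. Grow independent cultures of both strains with the same flask size, volume and shaking speed. Collect them at the same exponential-phase density, around OD600 0.4.
2. Pipette 1.8 mL straight from each flask into 200 µL of ice-cold 100% (w/v) trichloroacetic acid, and chill for at least 20 minutes. Don't pellet live cells first, since their thiols can change while you wait.
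3. Block under denaturing conditions, remove the excess reagent, and continue with your reduction, labeling and gels. Process parent and mutant together.
4. Scale radioactivity and stain to several abundant spots that you have confirmed are steady between strains. Avoid redox-active references such as AhpC, which could respond to this deletion.
5. Work out radioactivity per unit protein for each spot, then divide mutant by parent. Your candidates should gain label. A reproducible rise of about 1.5-fold is a reasonable first filter, provided it exceeds the scatter among your replicates.
6. Identify those spots, and look for cytoplasmic proteins with conserved cysteines. A known thioredoxin substrate, such as the peroxidase Tpx, makes a useful positive control.
7. Restore trxA and check that the extra oxidation goes away.

Treat the hits as candidates, since some changes may be indirect. Thioredoxin 2 and the glutaredoxins can also cover for thioredoxin 1, so an unchanged spot does not exclude a substrate.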